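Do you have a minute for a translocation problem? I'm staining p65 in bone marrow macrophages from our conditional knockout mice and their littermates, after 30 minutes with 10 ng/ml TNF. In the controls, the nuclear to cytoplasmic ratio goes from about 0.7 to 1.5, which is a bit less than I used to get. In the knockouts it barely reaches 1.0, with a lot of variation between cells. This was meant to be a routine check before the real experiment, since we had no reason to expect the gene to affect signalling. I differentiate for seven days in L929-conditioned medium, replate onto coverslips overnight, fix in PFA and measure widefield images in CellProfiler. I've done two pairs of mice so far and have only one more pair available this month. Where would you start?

I'd start with the macrophage cultures, since your controls have weakened too. Variable L929 medium can leave cells unevenly differentiated, and ageing TNF could compound that. A real knockout effect remains possible, but two pairs can't establish it.

First check your existing CellProfiler masks, because rounder cells compress widefield ratios. Use a shrunken nucleus and narrow cytoplasmic ring, and compare similarly spread cells.

Freeze spare marrow from the last pair. Differentiate both with a proven L929 batch or 20 ng/ml recombinant M-CSF, check F4/80 and CD11b, and replate equally. Try fresh TNF at 0, 15, 30 and 60 minutes, with 100 ng/ml LPS as a positive control.

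If controls recover but equally mature knockouts lag, blot for IκBα degradation and check deletion efficiency, since partial deletion could explain the variation.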